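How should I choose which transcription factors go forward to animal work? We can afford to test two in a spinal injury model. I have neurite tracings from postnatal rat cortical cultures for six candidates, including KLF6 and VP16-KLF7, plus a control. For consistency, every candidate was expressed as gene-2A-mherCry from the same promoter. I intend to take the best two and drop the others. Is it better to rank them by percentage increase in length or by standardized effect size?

Neither ranking is safe yet, because a shared vector does not handicap every protein equally. VP16-KLF7 functions ahead of 2A-mCherry, whereas KLF6, despite being a close relative, can lose the bulk of its growth effect there. You could discard a strong candidate, and no choice of statistic would reveal the mistake.

First remeasure KLF6 as an untagged wildtype protein ending at its own stop codon. Identify transfected neurons with an independent EGFP plasmid, mixed at one part to four parts expression plasmid. Use EBFP in the same backbone as your control, and hold total DNA constant. Treat every other apparently negative candidate this way too. At that ratio, cells that receive only the reporter should shrink the effect by under a tenth, a much smaller price. Confirm the overlap by immunostaining.

Use neurons from around postnatal day 7, trace at least 200 green cells per condition, and rank using culture means from at least three litters, with your current leaders run alongside.

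Many proteins tolerate 2A, and the KLF6 evidence covers just one configuration. Including your old KLF6 plasmid will show whether it distorted your ranking.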